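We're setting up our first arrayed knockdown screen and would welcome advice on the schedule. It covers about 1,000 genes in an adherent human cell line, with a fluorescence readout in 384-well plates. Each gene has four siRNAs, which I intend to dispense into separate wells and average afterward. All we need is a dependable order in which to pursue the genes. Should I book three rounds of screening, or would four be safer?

Book two, with a pilot before them and a confirmation round afterward. Which sequences you use matters more than technical noise, and further rounds would repeat the same sequences. Even averages of six independent siRNAs agree only weakly, so save your spare capacity for new ones.

The pilot will tell you whether you can put each gene's four siRNAs together, cutting a round from 4,000 wells to 1,000. HeLa kinome screens can make that saving with no loss of reproducibility, but the outcome varies from one lab to another and needs testing in your line.

1. Select enough random genes to fill a plate. Order independent siRNAs for them from a different manufacturer, whose average will be your benchmark.
2. Decide how large a drop in correlation with that benchmark would be unacceptable.
3. Transfect the pools, your singles and the benchmark siRNAs on two occasions. Start with 20 nM total siRNA, which is 1.6 pmol in 80 μl, and 0.1 μl of RNAiMAX per well. Make pools from equal parts, and read after 72 hours.
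4. Adjust for batch, calculate Z-scores, and reduce each format to a mean per gene. Correlate both with the benchmark.
5. Resample the genes with replacement a few thousand times, keeping each gene's scores together. Recalculate the difference between the correlations each time, and take the central 95% as your interval.
6. Keep separate wells if they come out clearly ahead. Switch to pools if the interval excludes your unacceptable drop. If it is too wide to decide, or neither format tracks the benchmark, extend the pilot with more genes or benchmark sequences. Should you have to skip the pilot, go with pools.
7. Complete two independent rounds in the chosen format, process them as above, and sort by mean Z-score.

Then order previously unused sequences for the top candidates, test each in its own well, and pursue first the genes whose phenotype they reproduce.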